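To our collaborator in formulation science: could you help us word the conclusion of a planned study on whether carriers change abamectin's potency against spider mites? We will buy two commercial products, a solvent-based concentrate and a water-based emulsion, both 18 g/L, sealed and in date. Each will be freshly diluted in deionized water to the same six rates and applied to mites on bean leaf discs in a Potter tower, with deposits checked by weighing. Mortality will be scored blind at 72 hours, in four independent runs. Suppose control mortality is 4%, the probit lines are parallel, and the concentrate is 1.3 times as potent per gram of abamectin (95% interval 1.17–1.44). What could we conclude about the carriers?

Let us see first what your numbers would settle. Control mortality of 4% is too low to distort much, blind scoring guards against wishful counting, and parallel lines let one ratio describe the whole dose range. Provided the interval reflects variation among the four runs, chance is an unlikely explanation for the difference.

The mites, though, respond to the abamectin that actually reaches them, while your rates are calculated from the labels. Weighing the deposit does not connect the two, because the balance is weighing almost entirely water. It rules out unequal spray volumes, but would read the same if one bottle were considerably stronger.

Could the bottles differ enough to matter? Sealed, in-date products are unlikely to be badly degraded, and fresh dilution in deionized water removes most concern about hardness or standing time. However, 18 g/L is a nominal content, and the usual tolerance for such dilute products is about 15% either way. Bottles holding 20.3 and 15.6 g/L could both be acceptable and would produce your ratio of 1.3 with no carrier effect at all. That is a rather extreme pairing, but a gap of 17% would already bring your lower limit down to one. Repeating runs from the same bottles cannot average this away.

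A carrier effect remains plausible, since solvents and surfactants can change spreading and penetration. Parallel lines cannot distinguish it, however, because better delivery and a stronger bottle both shift the line sideways.

I would have both bottles assayed for abamectin by liquid chromatography and recalculate the ratio, including the assay uncertainty, before crediting the carriers. Until then, write: "The concentrate tested was 1.3 times as potent as the emulsion per labelled gram of abamectin; this difference could reflect formulation ingredients, actual abamectin content, or both." I would be confident that these two bottles perform differently, and equally confident that the present design cannot tell you why.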